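Sequencing the gyrB gene is meant to reveal the proportions of bacteria in food. The primers also copy a related gene, parE, which supplies most of the reads for some species. An analyst who discards those reads as off-target undercounts these species and makes the others seem more abundant.

Counting bacteria on seedling roots has a similar weakness. Rinsing strips off the bulky growth of clumping strains, while dispersed strains lose less, so excellent colonizers can look ordinary. In both cases a tidying step takes an unrepresentative portion, and takes more from some subjects than from others.

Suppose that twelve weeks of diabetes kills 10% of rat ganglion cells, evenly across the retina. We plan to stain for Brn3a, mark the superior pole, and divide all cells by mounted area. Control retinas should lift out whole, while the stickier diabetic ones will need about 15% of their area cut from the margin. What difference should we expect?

The margin is the counterpart of the rejected reads and the rinsed-off growth, and the diabetic group bears the loss. Because the margin has few cells, proportionally more area disappears than cells. For true mean density D, lost area fraction f and density d in the lost tissue, observed density is (D − f × d)/(1 − f). Taking d as a third of D gives an inflation of about 12%. Multiplying 0.90 by 1.12 gives about 1.01, so expect almost no difference despite real cell death.

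Unlike reads in a file, discarded tissue cannot simply be added back. Unequal peripheral loss must be handled by comparing the same anatomy in every eye. Close the relief cuts in the images, align the masks on the optic disc with superior upward, and measure only where all overlap. Report one such density per rat beside the whole-mount figure. Under our supposition, the overlap should reveal the 10% deficit.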